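# An RORγt reporter gate misses nearly half of Thetis cell subset I in young mouse mesenteric nodes

A marker that defines a cell family does not always capture every member. Thetis cells are antigen-presenting cells conventionally identified by the transcription factor RORγt. Yet in mesenteric lymph nodes of two-week-old mice, about 40–50% of subset I (TC I) show no signal from the Rorc-Venus reporter. These negative cells are still TC I by their transcriptomes. A flow cytometry gate that starts with reporter-positive cells therefore discards them before the subsets are even separated.

Fate mapping seems the obvious rescue, because it permanently labels cells for past expression. However, RORγt-Cre leaves most reporter-negative TC I unlabelled too. TC I have the least RORγt protein of the four subsets. The likely reason for both misses is expression too weak or brief to register in these cells and their progenitors, although the missed cells may never have expressed RORγt. Either way, a reporter-positive count covers only part of the population, and a change in that count could reflect altered expression rather than altered cell numbers.

A workable way to count or sort total TC I is to leave RORγt out of the gating altogether. From live single cells, exclude those positive for the lineage markers TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and those high for Siglec-F. Then keep cells that are high for MHC class II (MHCII) and positive for NCAM1. NCAM1 distinguishes TC I from conventional dendritic cells, but it also occurs on neural and some stromal cells, so a CD45-positive gate is a sensible addition. Display the reporter only within the final gate, and report the total alongside its positive and negative fractions.

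The 40–50% figure applies to this reporter in steady-state mesenteric nodes at about two weeks, and the fate-mapping gap is known for one Cre line. The size of the loss isn't established for other lines, RORγt antibody staining, adults, non-lymphoid tissues or inflammation. In those settings, count the final gate in one stained sample with and without your RORγt requirement. The difference shows how many candidate TC I you would exclude.

RORγt gating remains fine for TC II–IV, which are nearly all positive. It also serves for comparison with conventional TC I counts, provided you label the result as RORγt-positive TC I. When you want total TC I, count lineage-negative, MHCII-high, NCAM1-positive cells regardless of RORγt signal.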